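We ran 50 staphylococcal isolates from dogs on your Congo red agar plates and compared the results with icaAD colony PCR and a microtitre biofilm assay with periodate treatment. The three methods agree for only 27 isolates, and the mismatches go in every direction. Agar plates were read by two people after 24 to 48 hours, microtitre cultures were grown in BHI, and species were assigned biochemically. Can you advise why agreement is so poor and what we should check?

Much of this disagreement is expected, because the tests measure different things. Isolates can carry ica without expressing it or build protein-based biofilms without it, and Congo red colour predicts polysaccharide poorly, so give the agar least weight.

First confirm species by MALDI-TOF or nuc PCR. Biochemical tests often misidentify S. pseudintermedius, whose ica genes may be missed by primers designed for other species. Repeat negative PCRs using purified DNA, species-matched primers and a 16S control.

Next, repeat the discordant microtitre assays in TSB with 1% glucose, with and without 3% added salt, scoring periodate against buffer only where there is substantial biofilm. Have both readers score fresh agar blind at one fixed time, against ATCC 35984 (positive) and ATCC 12228 (negative). Dispersin B detachment is the best tiebreaker for remaining mismatches. It cleaves the ica polysaccharide, PNAG, which periodate can miss in S. epidermidis. That varies between labs and may not apply to your species, so check whether it removes your ica-positive, periodate-resistant biofilms.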